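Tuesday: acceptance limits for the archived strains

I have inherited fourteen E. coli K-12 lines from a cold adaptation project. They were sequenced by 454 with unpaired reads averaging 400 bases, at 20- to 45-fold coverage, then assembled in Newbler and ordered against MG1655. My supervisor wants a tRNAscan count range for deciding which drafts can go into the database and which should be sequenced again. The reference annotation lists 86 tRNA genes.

I should start from about 46, with a provisional window of 39–53. Asking for 86 would fail sound drafts. These reads cannot bridge the long tandem tRNA arrays or the rRNA operons, and ordering can discard the small leftover contigs. I am tempted to assume that each array leaves one copy of each gene, but usually the entire array goes, and most operon tRNAs go too. The cells almost certainly still have them.

That window is not a validated threshold, so I need to test it. I will scan MG1655 with the same tRNAscan settings, confirm that its arrays and operons fall at our contig breaks, and recentre on the median of several drafts I trust. All counts will come from the ordered sequence only.

Any line outside the window gets aligned to MG1655 before I request sequencing. I will accept losses at the common repeat breaks and follow up isolated genes missing from unique regions. Another 454 run would leave the same holes, so I will use unusually high contig numbers to spot shallow samples.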